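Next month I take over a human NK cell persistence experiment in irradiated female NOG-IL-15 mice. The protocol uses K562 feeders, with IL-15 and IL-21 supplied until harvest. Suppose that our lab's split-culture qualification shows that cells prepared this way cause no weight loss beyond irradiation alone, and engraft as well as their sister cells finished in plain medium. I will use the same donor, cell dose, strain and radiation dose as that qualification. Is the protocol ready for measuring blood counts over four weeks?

My first thought is the early weight dip. In this strain, NK cells fresh from feeders and cytokines can take weight off the mice at 24–48 hours, especially after irradiation, and how much depends strongly on the donor. With an unfamiliar donor, I would wash the cells and hold them without cytokines for the last 2–4 days. Because that remedy's results vary between labs, I would also test it locally on a divided culture.

But our qualification is that very test, and it matches my experiment in donor, cell dose, strain and radiation. On those readings, there is no extra weight loss for a rest to prevent and no engraftment to gain. I do not need to know why this donor is well tolerated to act on that. Changing the preparation would only make my counts harder to compare with others obtained under this protocol.

A new donor or radiation dose would reopen the question. For this run, I will keep IL-15 and IL-21 in until harvest, weigh the mice as usual over the first two days, and proceed with the protocol as written.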